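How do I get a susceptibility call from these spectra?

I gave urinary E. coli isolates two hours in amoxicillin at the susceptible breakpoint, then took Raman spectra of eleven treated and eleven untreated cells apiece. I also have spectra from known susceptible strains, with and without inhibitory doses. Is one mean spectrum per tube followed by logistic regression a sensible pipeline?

Best answer: That risks false resistance. Near the inhibitory threshold, susceptible cells can shift either way along the same bands or stay put. Means cancel those shifts, and logistic regression cannot catch both sides.

Subtract the same-isolate, same-day control mean from each normalised spectrum. Train a radial-kernel support vector machine on your reference differences, untreated versus inhibited. Then classify your eleven treated cells separately, calling the isolate susceptible if at least six show an effect. Few strains have been tested this way, so compare both pipelines against broth results on held-out days.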